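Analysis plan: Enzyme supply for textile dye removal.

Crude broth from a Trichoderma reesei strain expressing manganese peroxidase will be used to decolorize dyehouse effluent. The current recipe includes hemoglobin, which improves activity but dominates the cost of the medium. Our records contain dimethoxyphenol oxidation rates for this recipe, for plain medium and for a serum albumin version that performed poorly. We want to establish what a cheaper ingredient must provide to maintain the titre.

The primary comparison will be between hemoglobin and two heme-free ingredients, soy protein and skim milk. Albumin's weakness will not be taken to show that the replacement needs heme. In Aspergillus niger, albumin can greatly understate what protein alone achieves, while soy and milk can equal hemoglobin and hemin may be ineffective. That pattern is not universal and requires checking in Trichoderma.

Doses will bracket 5 g/L for soy and 7.5 g/L for milk, using autoclaved stocks. Each will be paired with filter-sterilized hemoglobin at the same protein concentration. Further cultures will receive no supplement, fresh hemin, or hemin plus milk. All will contain 5 g/L casamino acids and be assayed daily through day four against their own medium blanks.

The endpoint is R = (S − U)/(H − U), where S, U and H are same-day activities with the candidate, no supplement and hemoglobin. If R approaches or exceeds one, we will choose the cheapest qualifying protein. A low R alone will not demonstrate heme limitation. We will seek a heme source only if hemin gives a benefit.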